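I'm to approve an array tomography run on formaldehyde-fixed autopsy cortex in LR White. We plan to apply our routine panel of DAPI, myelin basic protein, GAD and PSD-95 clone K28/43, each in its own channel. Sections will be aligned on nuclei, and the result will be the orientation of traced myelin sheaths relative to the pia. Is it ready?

One probe here meets tissue whose history may have concealed or changed its site, which can make a plentiful protein look rare. Whatever the actual mechanism, K28/43 gives almost no specific signal in autopsy cortex, although it labels surgical cortex well. A synapse count would suggest enormous loss, and would call for screening siblings such as K28/77 on these blocks.

To mislead me, though, that channel has to enter the measurement. Alignment uses DAPI and tracing uses myelin, so even a blank PSD-95 image cannot change a sheath's angle. I'll approve the run as written and measure orientations in the usual way, with no PSD-95 clone screen.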